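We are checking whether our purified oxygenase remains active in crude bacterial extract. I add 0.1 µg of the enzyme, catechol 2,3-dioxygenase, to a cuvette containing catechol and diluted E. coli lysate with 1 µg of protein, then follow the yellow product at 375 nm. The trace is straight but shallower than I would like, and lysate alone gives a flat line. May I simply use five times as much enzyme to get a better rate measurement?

Yes, go ahead. Extra oxygenase can lower the rate when a multicomponent enzyme depends on lysate for scarce partners, such as ferredoxin and coupling protein. Catechol 2,3-dioxygenase works without partner proteins, so there is no reason to cap its dose relative to lysate protein.

Use 0.5 µg with the same lysate and catechol concentrations. Measure the initial straight portion of the trace, subtract the lysate blank, and convert the slope using the product's extinction coefficient at your pH. As usual, confirm that the rate rises about fivefold, then divide by enzyme mass.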